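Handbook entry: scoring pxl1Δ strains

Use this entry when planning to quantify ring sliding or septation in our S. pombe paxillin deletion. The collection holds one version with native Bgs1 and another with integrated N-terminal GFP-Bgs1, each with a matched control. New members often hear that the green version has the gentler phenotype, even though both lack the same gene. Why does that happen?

GFP-Bgs1 partially suppresses pxl1Δ sliding and septation defects. The reason is unsettled: the fusion could be more stable or active, or its expression or the strain background could differ.

1. Check the bgs1 allele, because a tag shared with the control does not cancel this rescue.
2. Label any data obtained only with GFP-Bgs1 by background, since they are likely to undersell Pxl1's role.
3. Compare the tagged mutant with the untagged one, which shows the full defect.
4. Report defect sizes from the untagged pair.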